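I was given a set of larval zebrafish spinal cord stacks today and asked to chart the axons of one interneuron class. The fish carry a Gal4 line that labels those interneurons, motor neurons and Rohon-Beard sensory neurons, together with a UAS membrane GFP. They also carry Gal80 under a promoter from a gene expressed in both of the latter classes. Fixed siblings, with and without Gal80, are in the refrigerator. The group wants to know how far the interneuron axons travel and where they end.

My first impulse is to call everything green an interneuron, but that assumes Gal80 worked wherever its promoter's gene is expressed. In flies, repression can succeed in one group and fail in another, probably because the balance of Gal80 and Gal4 differs. I don't know how well it holds in these fish, so I have to look. A surviving sensory axon could make my interneurons seem much longer than they are.

First, I'll use the siblings without Gal80 to list everything the parent line labels. All those classes stay on my sheet until counterstained Gal80 fish show that they lack GFP. This matters most, and dark motor neurons won't tell me that the sensory neurons are dark too.

Second, I'll inventory green somata in each fish by position, size and shape, with an Islet counterstain in the fixed larvae to help recognize the unwanted classes. I won't identify my target merely by a missing marker. I also need to look beyond the imaged segments, since axons can arrive from distant somata.

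Third, I'll account for unwanted cells before tracing mine. Motor neurons have ventral somata and axons that exit toward muscle. Rohon-Beard cells have large dorsal somata, longitudinal central axons and arbors in the skin. One invisible branch won't be enough to rule either out.

Fourth, I'll provisionally give the remaining fibers to the interneurons. This only works where the other anatomy is known and distinguishable, so any inseparable stretch of a shared tract stays unassigned.

Finally, I'll request an independent, narrower line, check its somata too, and compare the endpoints especially. A weak line may need a brighter reporter. If any fish proves to have only my interneurons labeled, I can trace it directly. Otherwise, the lengths remain provisional until that comparison is done.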